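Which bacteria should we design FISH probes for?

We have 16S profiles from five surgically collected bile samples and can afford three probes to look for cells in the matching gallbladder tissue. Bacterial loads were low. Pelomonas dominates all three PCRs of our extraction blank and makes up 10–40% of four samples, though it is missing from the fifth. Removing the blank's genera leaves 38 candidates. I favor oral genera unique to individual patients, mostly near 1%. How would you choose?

Settle which detections are credible before buying probes. Reagent contaminants present at about a molecule per PCR scatter randomly among tubes, often skipping the blanks. They then look exactly like patient-specific bacteria, and many are oral genera.

Return to the unsubtracted table and remove clusters with fewer than 50 reads. Because your separately amplified blanks agree on Pelomonas, you can score samples internally. Look up each blank's five main contaminants in each bile sample, and call the largest share there C.

Give probes first to genera above C. Genera from 0.2 × C to C are reserves, provided they occur in no blank. Disregard anything lower. With C at 10% the floor is 2%, and at 40% it is 8%, so your 1% favorites fail either way. That floor is approximate, and a diluted, staggered mock community will test it for your kit.

If the fifth sample has none of the dominant contaminants, repeat its PCR several times. Shortlist only genera that keep appearing and cannot be attributed to the controls.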